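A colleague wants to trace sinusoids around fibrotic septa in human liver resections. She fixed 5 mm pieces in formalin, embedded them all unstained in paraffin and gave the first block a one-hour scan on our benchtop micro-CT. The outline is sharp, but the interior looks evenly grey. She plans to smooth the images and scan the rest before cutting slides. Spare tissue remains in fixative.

Smoothing is unlikely to suffice, because tissue contrasts weakly with wax. Paraffin can show cells, but laboratories get mixed results, particularly with liver. She should first pilot a narrow core with a long scan, drift correction and phase retrieval, checking it against stained sections.

If sinusoids remain indistinct, she should acidify the fixed spares with acetic acid, wash in buffered saline then ultrapure water, dehydrate in ethanol, snap-freeze, freeze-dry and scan dry. Air supplies the contrast. Architecture largely survives, although volume can fall to about 30%. Rehydration and paraffin embedding then permit H&E and immunostaining.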